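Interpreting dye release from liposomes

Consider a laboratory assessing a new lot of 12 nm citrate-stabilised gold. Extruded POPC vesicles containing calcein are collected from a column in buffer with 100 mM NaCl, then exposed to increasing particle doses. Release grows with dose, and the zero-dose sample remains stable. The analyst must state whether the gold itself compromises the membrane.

The telling detail is the column buffer, which puts NaCl into every sample. Citrate-stabilised gold can deform phosphocholine bilayers with negligible leakage at low salt, yet permeabilise them in saline. Neither a dose response nor a stable blank separates these joint effects from those of gold alone.

Collect the vesicles in buffered sucrose instead. Repeat the series, including zero dose, in sucrose and in NaCl, matching buffer, pH and internal osmolarity. Release seen only with NaCl is reported as salt-dependent. Until this comparison is made, conclusions apply only to the saline buffer.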